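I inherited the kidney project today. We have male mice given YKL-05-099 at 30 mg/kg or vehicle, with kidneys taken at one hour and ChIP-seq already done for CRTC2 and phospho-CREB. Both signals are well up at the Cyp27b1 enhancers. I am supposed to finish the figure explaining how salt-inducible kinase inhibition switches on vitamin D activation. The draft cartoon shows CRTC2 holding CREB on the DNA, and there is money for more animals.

Freeing CRTC2 shouldn't do much to phospho-CREB. Parathyroid hormone (PTH) would, and these mice had working parathyroids. If the drug raised PTH, our cartoon could be explaining an ordinary hormone response. Reports of that rise are mixed, so I need my own serum data.

I'll measure PTH and the suppressor FGF23 at 0.5, 1, 3, 6 and 24 hours. Calcium won't substitute, since it can stay level while PTH climbs.

I also need an unrelated inhibitor. SK-124 should serve, provided I verify that it recruits CRTC2 and leaves PTH alone. Each drug gets its own vehicle, and I'll add injected PTH, piloting harvest times around 30 minutes because its kidney signal can vanish by 60.

For each factor and enhancer, I'll divide treated by vehicle normalized density and look for sparse baseline counts. Whatever both drugs do is probably on-target. Whatever appears only with PTH and a PTH-raising drug is probably secondary. Potency or off-target differences could still fool me, so the cartoon waits until I see what survives PTH receptor blockade.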